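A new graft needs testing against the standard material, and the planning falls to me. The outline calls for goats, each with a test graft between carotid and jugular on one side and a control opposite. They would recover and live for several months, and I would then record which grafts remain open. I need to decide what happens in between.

Both jugulars are involved, so I am staking the whole animal. Some goats with two such grafts need euthanasia within about four weeks, with both veins narrowed and the brain swollen. Since labs report different outcomes, I need evidence from ours. I'll scan both jugulars beforehand and weekly, and look daily for dullness, unsteadiness or other neurological signs. Any sign, or narrowing on both sides, gets urgent veterinary attention. My first fallback, though its benefit remains uncertain, will be one graft per remaining goat. Either way, I'll monitor every animal throughout.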